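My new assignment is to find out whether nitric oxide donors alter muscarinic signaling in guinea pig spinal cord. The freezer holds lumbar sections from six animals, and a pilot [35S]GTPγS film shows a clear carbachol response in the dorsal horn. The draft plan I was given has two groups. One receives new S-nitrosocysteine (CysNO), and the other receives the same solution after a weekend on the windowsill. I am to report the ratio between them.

That ratio could show a huge enhancement merely because the weekend solution had suppressed the denominator. In rat brain sections, CysNO aged in light and air can almost eliminate receptor-stimulated binding, whereas fresh CysNO enhances muscarinic responses. Decomposition products are the likely cause. The evidence is narrow and may not carry over to guinea pig cord, so I will check it here.

1. I will assign adjacent sections to untreated, pH-matched vehicle, fresh donor and aged donor groups. The aged stock counts as a treatment, since losing its color or S-NO absorbance does not make it inactive.
2. Just before use, I will mix equal volumes of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine. After ten minutes in the dark, I will neutralize with 1.5 volumes of 100 mM NaOH and check the concentration near 335 nm.
3. I will apply 0.5 mM donor, or the same dilution of aged stock, for an hour during GDP loading. Sections will stay protected from light, with 1 mM EDTA and no dithiothreitol.
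4. Every group needs basal sections, because fresh donor can raise basal binding. Percent of control is 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).
5. I will test several receptors, including adenosine A1, after confirming that fresh donor spares it in this tissue. If aged stock removes every response, I will suspect nonspecific interference and reject it as a control. It qualifies only if it proves inactive.
6. On parallel sections, I will add 1 mM dithiothreitol during radioligand labeling. Fresh-donor effects should disappear, but I cannot assume the same for aged stock.
7. Finally, I will compare fresh S-nitrosoglutathione, nitroprusside and 8-bromo-cGMP. A reversible effect limited to S-nitrosothiols would support S-nitrosylation without excluding S-thiolation.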